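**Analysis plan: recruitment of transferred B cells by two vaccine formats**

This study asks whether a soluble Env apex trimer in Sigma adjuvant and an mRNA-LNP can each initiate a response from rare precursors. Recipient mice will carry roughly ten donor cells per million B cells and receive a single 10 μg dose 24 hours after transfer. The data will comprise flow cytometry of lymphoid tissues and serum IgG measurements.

**Primary analysis.** Protein priming will be judged from spleens of intraperitoneally immunized mice. Priming by mRNA will be judged from inguinal nodes after thigh injection. The routes differ deliberately, because intramuscular delivery can leave this protein formulation apparently inactive at a dose that primes intraperitoneally.

**Route control.** An additional arm will receive protein intramuscularly. A negative confined to that arm will be reported as specific to that route and will not count as inability to prime.

**Endpoint.** For each animal, we will calculate 100 × donor germinal center B cells ÷ all germinal center B cells. Specificity requires binding to the antigen probe but not its epitope-knockout counterpart. Day 13 is the main comparison, with day 8 capturing early protein responses and day 42 capturing persistence.

**Negative findings.** Before declaring the protein inactive, we will review epitope-specific IgG and an intraperitoneal positive control carrying about 100 precursors per million.

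**Interpretation.** Differences between formats will be attributed to whole regimens, since route, tissue, effective dose, and membrane anchoring all vary. Support for the route effect is narrow, and we will not extrapolate it to primates.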